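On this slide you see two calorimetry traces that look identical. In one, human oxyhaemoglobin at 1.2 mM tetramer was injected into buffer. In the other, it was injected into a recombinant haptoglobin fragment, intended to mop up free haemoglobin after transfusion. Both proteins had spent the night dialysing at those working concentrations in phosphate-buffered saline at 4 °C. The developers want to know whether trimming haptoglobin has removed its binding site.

Repeat the measurement in reverse with fresh proteins. Gel-filter both into one buffer, promptly titrate 600–800 μM fragment into 20–40 μM haemoglobin, and subtract a fragment-into-buffer blank. Why? Keeping millimolar oxyhaemoglobin overnight without reductant can destroy binding despite the cold, so this slide may show a false negative. Oxidation is the likely, though unproven, culprit, and you can check the old haemoglobin with intact haptoglobin. For other partners you could dialyse with 1 mM β-mercaptoethanol, but haptoglobin depends on its disulphides, so here we work dilute and fast.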